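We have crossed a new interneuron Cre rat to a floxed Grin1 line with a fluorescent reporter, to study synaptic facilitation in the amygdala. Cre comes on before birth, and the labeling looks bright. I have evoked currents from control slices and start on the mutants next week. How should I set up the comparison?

First calibrate your driver, because fluorescence does not guarantee receptor loss. In mouse neurogliaform cells, Htr3A-Cre leaves roughly a quarter null and half with NMDA/AMPA ratios above 1, without improvement by three weeks, whereas Nkx2.1-Cre nearly eliminates the current using the same allele. Your rat's fraction is unknown.

In every cell, with inhibition blocked and the stimulus fixed, divide isolated NMDA current at +50 mV by AMPA current at −70 mV. Split mutants at the matched control minimum. Compare facilitation between low-ratio cells and their escaping neighbors, since pooling dilutes the effect.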